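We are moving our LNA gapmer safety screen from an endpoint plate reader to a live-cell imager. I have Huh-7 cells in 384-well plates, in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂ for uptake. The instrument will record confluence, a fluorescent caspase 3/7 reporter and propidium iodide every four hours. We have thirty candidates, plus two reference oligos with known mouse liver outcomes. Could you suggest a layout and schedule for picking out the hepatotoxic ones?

Change the medium before you tune the schedule. With glucose available, Huh-7 cells can live on glycolysis through the mitochondrial injury that appears to contribute to gapmer toxicity. Frequent imaging cannot capture death that barely happens. Galactose makes the cells depend on their mitochondria.

1. Fill half the wells with glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Use matched glucose medium in the rest.
2. In each half, titrate the candidates, a hepatotoxic reference and a tolerated reference up to 2–3 µM. Include oligo-free wells.
3. Image a pilot for five days. Expect toxicity to begin near 48 hours, and choose the window that best separates the references.
4. Subtract background and divide by the oligo-free signal for the same sugar, calcium and time.
5. Flag concentration-dependent death or caspase activation in galactose, however quiet the glucose wells look.

Reject plates where untreated galactose cells decline or the references overlap. Gapmer evidence for this approach is narrow, so check it against more oligos with known animal outcomes.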